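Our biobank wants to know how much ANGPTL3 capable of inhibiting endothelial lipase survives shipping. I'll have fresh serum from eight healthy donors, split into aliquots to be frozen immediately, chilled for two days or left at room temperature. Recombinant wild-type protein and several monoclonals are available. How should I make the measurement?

"Survives" needs care, because being present is a wider category than being useful. If my readout accepts both useful and useless material, I'll report too much, especially when the useful share is small. Rehydration studies meet this when they score drink minus urine as retained water, and so count water sitting unabsorbed in the bowel.

My equivalent of bowel water is ANGPTL3 monomer. Only trimers appear to inhibit the lipase, and most of the serum protein seems to be full-length monomer, unlike the largely trimeric recombinant standard. Pairing two different antibodies would count both and overstate the active pool more than twofold. I don't know whether shipping breaks trimers apart, but if it does, a steady total could lead me to approve damaging conditions.

I'll therefore split one N-terminal monoclonal into a biotinylated capture portion and a labelled detection portion. Signal then requires more than one copy of the epitope. I'll check the calibrator by blue native PAGE and run serum over Superdex 200, expecting one early trimer peak. A wild-type spike should raise it, while trimerisation-defective L124A should mainly raise the total assay's second peak. After testing cross-reactivity with ANGPTL3/8, I'll express each aliquot's trimers relative to its immediately frozen partner.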